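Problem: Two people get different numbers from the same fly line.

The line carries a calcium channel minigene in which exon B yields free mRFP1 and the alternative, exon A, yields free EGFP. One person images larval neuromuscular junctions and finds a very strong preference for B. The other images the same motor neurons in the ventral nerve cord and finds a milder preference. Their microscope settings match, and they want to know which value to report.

Likely cause: Such readings arise when one neuron is sampled in two compartments. Although the fluorophores diffuse freely, reporters of mutually exclusive exons can favor the dominant exon more in terminals than in somata. Both people may be right. The mechanism is unknown and the evidence is limited to one gene, so test your own reporter.

Diagnosis: Image both compartments in this line and in one with the colors reversed, avoiding red aggregates. For each animal, compute D = log2[(terminal B/A)/(somatic B/A)], and test each line against zero in both directions. Matching signs point to the exon, whereas opposite signs point to color. The average of the two lines' D values estimates the color-independent shift. Also try sparser labeling and different background estimates, since stray light can mislead both lines equally.

Remedy: Report the compartments separately, and compare neurons only at matching sites. At each site, multiply red/green from the B-red line by green/red from the B-green line and take the square root. This gives the molar B:A reporter ratio. Native proportions still require endogenous measurements.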